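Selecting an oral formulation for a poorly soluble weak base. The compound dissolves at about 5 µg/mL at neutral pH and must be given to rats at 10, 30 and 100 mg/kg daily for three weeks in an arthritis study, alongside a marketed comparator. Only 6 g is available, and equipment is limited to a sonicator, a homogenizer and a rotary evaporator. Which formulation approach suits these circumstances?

I would use a fine suspension in 0.5% methylcellulose with 0.1 to 0.2% Tween 80. It is well tolerated for three weeks, and stomach acid will help a weak base dissolve.

Prepare 2, 6 and 20 mg/mL for dosing at 5 mL/kg. Wet the powder into a smooth paste, dilute gradually, homogenize, and sonicate with cooling. Stir during dosing, and prepare it daily until you have stability data. Use the same vehicle for the comparator if possible.

Your supply is tight. Eight 200 g rats per dose need 4.7 g over 21 days, or 5.6 g with 20% overage, so ten per group or heavier rats will not fit. Spend about 150 mg first on a single dose exposure pilot at 10 and 100 mg/kg.

If exposure is poor or plateaus, try 10 to 20% hydroxypropyl beta cyclodextrin at pH 3 to 4, which works best when the pKa is above about 5. An amorphous dispersion with HPMCAS or copovidone, made on the rotary evaporator, is the next option, but development and recovery losses would probably cost you a dose group. Avoid oils and high PEG 400 loads, since some oils alter inflammation and PEG causes diarrhoea.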